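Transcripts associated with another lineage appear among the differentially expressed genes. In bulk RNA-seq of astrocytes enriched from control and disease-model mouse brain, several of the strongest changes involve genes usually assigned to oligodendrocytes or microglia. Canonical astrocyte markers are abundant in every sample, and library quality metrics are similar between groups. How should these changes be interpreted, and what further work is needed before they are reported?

These changes should be treated as probable differences in contamination until shown to arise in astrocytes. Disease can increase microglial numbers, alter myelin debris and change which cells survive isolation. A rise from 1% to 4% contamination can produce a fourfold change in microglial genes while barely affecting astrocyte markers or library metrics. If ACSA-2 beads were used, O4-positive oligodendroglia can be a substantial contaminant even after debris removal, probably because some carry the antigen. The extent may vary with age and region, so check O4 by flow cytometry in each group.

The quickest test is to plot broad lineage panels per sample, such as Csf1r, C1qa and Tyrobp for microglia, and Plp1, Mog and Mag for oligodendrocytes. A coordinated shift suggests carryover, while Mbp and Mobp rising disproportionately suggests myelin debris, including engulfed material. Isolated changes make astrocytic induction more plausible, as is known for C4b and Serpina3n, although a constant number of contaminating cells could also have changed state.

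Next, compare the candidates with single-cell data from a similar model and repeat the analysis with a contamination score as a covariate. If that score closely tracks disease, adjustment cannot separate the two. Important candidates need RNAscope with astrocyte and other lineage markers in independent animals, using confocal sections to resolve overlapping processes. It also helps to repeat the isolation with myelin removal and depletion of CD11b-positive and O4-positive cells before adding astrocyte beads, followed by qPCR. Depletion is incomplete, so a change that persists still needs in situ confirmation.

Without validation, report the genes as changes in an astrocyte-enriched fraction, show the marker data and keep them out of astrocyte-specific pathway claims.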